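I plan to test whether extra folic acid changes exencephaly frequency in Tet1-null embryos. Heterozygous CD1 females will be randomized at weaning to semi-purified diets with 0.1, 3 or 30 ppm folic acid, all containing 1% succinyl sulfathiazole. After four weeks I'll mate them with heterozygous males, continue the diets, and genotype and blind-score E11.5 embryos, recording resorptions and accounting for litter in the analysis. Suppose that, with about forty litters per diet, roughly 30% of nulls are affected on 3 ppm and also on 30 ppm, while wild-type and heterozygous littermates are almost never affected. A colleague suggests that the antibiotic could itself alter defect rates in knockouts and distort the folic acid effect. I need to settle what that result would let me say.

Succinyl sulfathiazole is present at the same level in every diet, so it cannot confound the randomized comparison simply by shifting the baseline defect rate. To mislead, it would have to block a real benefit of folic acid, or cause folate-resistant defects specifically in nulls. Neither is likely. The drug is poorly absorbed and acts in the gut on bacterial folate synthesis, a pathway that mice lack, and it does not prevent the use of dietary folic acid. The nearly unaffected littermates argue against general teratogenicity, although they cannot strictly exclude an interaction with genotype. Removing bacterial folate should, if anything, make a benefit of supplementation easier to see, and 3 ppm already meets the dietary requirement.

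Selective loss of embryos could also hide an effect, if supplementation prevented some defects while keeping other affected embryos alive. That would require substantial, closely offsetting changes. Exencephalic embryos generally survive well beyond E11.5, and resorption counts and a null fraction near one quarter would reveal losses on that scale.

The remaining limit is the size of benefit that could be missed. Forty litters of roughly twelve embryos give about 120 nulls per diet. At 30% affected in each, the 95% interval on the difference is roughly 12 percentage points either way, and somewhat wider with litter clustering. That argues against a large rescue while leaving room for a modest one.

The result would support saying that a tenfold increase in folic acid above an adequate intake did not detectably reduce exencephaly in Tet1-null embryos, which remained about 30% affected on this CD1 background and antibiotic-containing diet. The defect appears resistant to supplementation under these conditions, and an antibiotic-free arm is not needed for that claim. Whether deficiency worsens it is a separate question, answered by the 0.1 ppm group.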